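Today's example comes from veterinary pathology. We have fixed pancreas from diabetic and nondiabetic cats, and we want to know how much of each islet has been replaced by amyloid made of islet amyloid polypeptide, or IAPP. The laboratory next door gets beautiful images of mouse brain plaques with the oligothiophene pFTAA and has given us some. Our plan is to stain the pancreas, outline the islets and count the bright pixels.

Before counting, ask whether those pixels are the deposits you want. Oligothiophenes can miss real amyloid. In the inherited prion disease Gerstmann–Sträussler–Scheinker syndrome, pFTAA labels A117V cortical plaques, yet can leave F198S cerebellar cores dark while lighting a rim that is probably amyloid-β. A threshold would then lose essentially the whole target. That evidence is qualitative and does not tell us what happens in cats, so we need a pilot.

Stain neighbouring sections with thioflavin S, pFTAA and an antibody that recognises feline IAPP. Put your neighbours' mouse brain in the same run to show that the staining worked. Now comes the step that matters most: find the deposits that are positive for both thioflavin and IAPP before you look at pFTAA. Then score their centres and edges separately.

If pFTAA reproduces those deposits, use it. Otherwise, measure with thioflavin S. Your load is 100 × confirmed amyloid area / sampled islet area. The antibody alone cannot give that number, because it also stains the ordinary hormone in beta cells.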